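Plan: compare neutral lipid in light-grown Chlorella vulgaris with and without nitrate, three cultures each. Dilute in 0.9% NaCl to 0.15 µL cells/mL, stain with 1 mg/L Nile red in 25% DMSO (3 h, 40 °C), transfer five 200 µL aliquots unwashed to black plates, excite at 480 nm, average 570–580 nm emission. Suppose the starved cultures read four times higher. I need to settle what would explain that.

Nile red fluoresces yellow-gold in nonpolar surroundings such as lipid droplets and further into the red in polar membranes, so 570–580 nm favours neutral lipid. Illuminated Chlorella deprived of nitrate keeps fixing carbon while protein synthesis stalls, and stores part of it as triacylglycerol. Matching cell volume means that larger starved cells do not simply contribute more material per well.

Other emission could be counted as lipid, particularly because the samples are unwashed. Chlorophyll is excited at 480 nm, but it emits near 680 nm, well outside the window, and starvation lowers its content. Free Nile red is weakly fluorescent and red-shifted in this mostly aqueous solvent, and the dye, DMSO, saline and plates are common to both groups. A shared background would shrink the ratio. To create the difference, starvation would have to generate non-lipid emission equal to three times the entire control signal, which is implausible in this window. Unstained cells and a dye-only blank would quantify the small contribution.

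The groups could also differ in how efficiently their lipid is detected. Greener control cells absorb more excitation light, but at only 0.015% cells by volume, attenuation across the well should be modest. Shading within cells might add somewhat to it, though the combined loss would have to reach 75% to explain the result. Dye entry through the wall may differ too, but three hours in warm 25% DMSO favours penetration in both groups, and the thicker walls of starved cells would tend to lower their reading.

The fourfold signal is best explained by real accumulation of neutral lipid, mainly triacylglycerol, under nitrate starvation. It should be reported as fourfold higher Nile red fluorescence per unit cell volume, based on three cultures per condition. An exact fold change in lipid mass would need chemical calibration, and the result does not by itself show greater lipid yield per litre of culture.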